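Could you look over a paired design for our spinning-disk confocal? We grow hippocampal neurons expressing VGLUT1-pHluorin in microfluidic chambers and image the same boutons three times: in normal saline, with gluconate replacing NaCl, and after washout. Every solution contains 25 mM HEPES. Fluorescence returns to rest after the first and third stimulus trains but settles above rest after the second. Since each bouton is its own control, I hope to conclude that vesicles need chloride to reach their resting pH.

Pairing removes differences between boutons, but leaves a buffering problem. Each retrieved vesicle swallows bath HEPES. That hardly affects its final pH in normal saline, yet can determine it in low chloride, probably because the pump stalls after delivering a limited number of protons. Equal HEPES and a clean washout cannot exclude this.

Extend your design to chloride, gluconate and non-buffering methanesulfonate, each with 5 and 25 mM HEPES. Exchange the chamber shortly before each train to limit cytosolic changes. Scale each response from rest (0) to the end of the train (1), then fit F(t) = P + (1 − P)exp(−t/τ), leaving the plateau P free.

That decay includes endocytosis, so time acidification separately on open coverslips with fast perfusion. Apply pH 5.25 MES saline immediately after stimulation, acquire at about 5 Hz, and fit the protected signal's decay. An unstimulated quench gives background and exchange speed.

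If less HEPES or methanesulfonate removes the plateau while slowing persists, conclude that chloride accelerates acidification. The supporting evidence is limited, so let your six conditions decide.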